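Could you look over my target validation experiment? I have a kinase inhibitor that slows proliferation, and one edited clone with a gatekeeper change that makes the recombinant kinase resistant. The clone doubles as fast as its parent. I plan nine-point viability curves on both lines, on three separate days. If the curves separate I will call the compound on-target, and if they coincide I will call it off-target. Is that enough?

Keep the first call for strong, specific resistance, but coinciding curves need more work. Normal doubling doesn't show that your kinase is normal. Malaria parasites with gatekeeper-mutant CDPK1 grow well on a resistant enzyme with about half its activity, yet are no less sensitive to inhibitor. Your lines could likewise differ in two ways at once.

1. Measure how fast each recombinant kinase phosphorylates a separate substrate, per amount of protein. Don't substitute autophosphorylation, which can look fine in a badly impaired enzyme.
2. Derive another clone independently and run both against the parent.
3. Put a drug with an unrelated mechanism on the same plates.
4. Measure target inhibition in treated cells, for example at a validated substrate site.

If the clones differ or the unrelated drug shifts, sort out the lines before interpreting them. If the mutant is weak and resistance is absent, assay your compound against plausible backup kinases. If the mutant is fully active, the controls agree, and growth stops while the mutant kinase keeps working in treated cells, pursue another target.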